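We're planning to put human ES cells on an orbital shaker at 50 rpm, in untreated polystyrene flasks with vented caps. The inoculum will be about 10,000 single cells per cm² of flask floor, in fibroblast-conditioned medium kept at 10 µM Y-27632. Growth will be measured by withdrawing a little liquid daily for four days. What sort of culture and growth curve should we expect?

Sampling the liquid measures growth only if the population stays in it. A vessel's reputation for being nonadhesive cannot guarantee that, because medium and additives help to decide where cells end up. Your survival additive weakens myosin II-dependent junctions and can also permit attachment, by a route not yet understood. Any cells that settle will escape your pipette, making growth look slow or even negative.

In still dishes, sparse human ES cells given conditioned medium and continuous 10 µM Y-27632 attach to untreated polystyrene and self-renew, mostly apart. The medium probably supplies attachment factors, since this fails in mTeSR. Shaking might prevent attachment or encourage aggregation, so I can't promise either outcome for your flasks.

Run shaken and stationary flasks side by side. On days 2 and 3, inspect the floors, collect all the liquid from one flask of each kind, and trypsinise what remains. Dissociate any aggregates and count the two fractions separately. Rely on liquid samples only if the shaken flasks' attached fraction is negligible; otherwise, harvest a whole flask for each time point.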